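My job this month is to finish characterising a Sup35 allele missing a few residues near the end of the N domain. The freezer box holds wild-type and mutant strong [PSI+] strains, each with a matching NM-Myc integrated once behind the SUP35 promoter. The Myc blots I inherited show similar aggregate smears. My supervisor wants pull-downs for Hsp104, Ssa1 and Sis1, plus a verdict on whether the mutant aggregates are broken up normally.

Before I order beads, I need strains without NM-Myc. That fragment enters the aggregates and can abolish a mutant's size shift despite its single copy, native promoter and matching deletion. It might recruit chaperones more readily, though that is unproven. Pull-downs from these stocks could inherit the same blind spot.

1. I will compare tracer-free wild type and mutant by semi-denaturing agarose electrophoresis, with matched protein levels and a Sup35 antibody. My verdict rests on this pair.

2. For capture, I will build full-length copies of each allele with a small epitope between M and C.

3. I will run those strains alongside the tracer-free pair and proceed only if any difference keeps its direction and approximate size.

4. I will heat lysate aliquots in SDS at 53°C and 100°C and measure the Sup35 entering an SDS-polyacrylamide gel. The soluble fraction, s, is the 53°C signal divided by the 100°C signal. For each chaperone, binding is co-captured chaperone / [captured Sup35 × (1 − s)]. This keeps soluble Sup35 on the beads from counting as aggregate.

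5. If the shift is slight or absent, I will grow tracer-free cells in 3 mM guanidine hydrochloride for about 12 hours, stopping before they are cured. Then I will wash them and count heritable seeds as they recover. Provided conversion is unchanged, slower recovery with larger aggregates and more soluble protein indicates impaired fragmentation. Steady-state counts could miss it, while a weakened Hsp104 allele could make it clearer.

My allele may turn out to be normal. Masking is known for one deletion in one strong [PSI+] background, and fragments do not mislead for every mutant. For now, I will tell my supervisor that no difference is detectable with NM-Myc present and that the allele's own effect is unresolved.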